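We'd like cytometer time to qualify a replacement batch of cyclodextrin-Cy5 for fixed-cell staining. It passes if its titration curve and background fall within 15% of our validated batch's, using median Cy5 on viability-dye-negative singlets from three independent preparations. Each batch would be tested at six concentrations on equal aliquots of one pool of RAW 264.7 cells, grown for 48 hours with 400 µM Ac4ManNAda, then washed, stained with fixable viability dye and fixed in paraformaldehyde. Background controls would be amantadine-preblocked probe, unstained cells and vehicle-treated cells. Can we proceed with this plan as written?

The main way a batch comparison like this could mislead you is for two probes to agree because both are reporting nonspecific staining. Fixed RAW 264.7 cells can retain cyanine dyes, and the specific signal depends on the cells displaying enough adamantane for cyclodextrin to bind. Your controls address that from both directions, though. Vehicle-treated cells show what sticks without the adamantane sugar, while amantadine preblocking shows what sticks when the cyclodextrin cavity is occupied. Poor labelling would be obvious as a lack of separation from those controls, including with the validated batch.

Could a worse replacement still look equivalent? At one saturating concentration it might, but six concentrations give a difference in effective concentration or binding a fair chance to appear as a shifted curve. Free dye or aggregates that matter to staining should change the curve or raise the background, and both are in your acceptance criterion. Cyclodextrin binding is reversible, so some signal may be lost during washing, but both batches face the same handling, and greater loss from the replacement would be a relevant failure.

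The cells offer little room for a hidden bias. Any stress or uneven incorporation from 48 hours with 400 µM sugar is shared across aliquots of the same pool. Applying the viability dye before fixation lets you exclude cells that were already dead, and fixation stops these macrophages from actively taking up the probe. Unstained cells account for the autofluorescence added by paraformaldehyde, while three independent preparations show whether agreement holds beyond a single run.

The comparison would not establish which glycans carry the label or how the replacement behaves on live cells, but neither is needed to qualify it for fixed-cell staining. You are testing it directly against a validated batch, in its intended use, with a tolerance set beforehand. Go ahead and reserve the cytometer time for the plan as written.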